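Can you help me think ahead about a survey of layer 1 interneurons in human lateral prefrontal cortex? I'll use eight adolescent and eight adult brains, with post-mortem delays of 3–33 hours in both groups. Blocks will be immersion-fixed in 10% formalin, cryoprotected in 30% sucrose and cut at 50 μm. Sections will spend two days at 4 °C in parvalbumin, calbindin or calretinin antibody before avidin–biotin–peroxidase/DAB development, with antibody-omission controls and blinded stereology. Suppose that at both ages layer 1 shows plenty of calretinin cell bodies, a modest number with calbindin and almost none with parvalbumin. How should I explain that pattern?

Explain it as the normal makeup of layer 1, already in place by adolescence. Its neurons are almost all inhibitory and come largely from the caudal ganglionic eminence, the main source of calretinin interneurons. Parvalbumin basket and chandelier cells arise from the medial ganglionic eminence and settle in layers 2–6. Calbindin interneurons are concentrated in layers 2 and 3, so a modest number above them is reasonable.

Post-mortem delay and immersion fixation can weaken staining, but to create this pattern they would have to erase a sizeable parvalbumin population even in your three-hour brains. Layer 1 is the first to meet the fixative, and parvalbumin cell bodies are scarce there even in promptly perfused animals. Your sections also carry their own positive control in the parvalbumin cells of layers 3 and 4.

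Report layer 1 as rich in calretinin cells, with fewer calbindin cells and very few parvalbumin cells at both ages. Describe these as marker-defined populations, since many layer 1 interneurons express none of the three proteins.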